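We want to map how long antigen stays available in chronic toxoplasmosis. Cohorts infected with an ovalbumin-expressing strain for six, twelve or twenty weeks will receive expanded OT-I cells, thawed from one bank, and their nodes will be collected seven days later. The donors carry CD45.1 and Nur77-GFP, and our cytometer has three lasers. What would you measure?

You are looking for the point where something disappears, so a negative has to be believable. A detector that can miss the thing while it is present will place that point too early.

Nur77-GFP could do this to you. Around week six, expanded donors read on day seven can look identical with or without antigen, for undetermined reasons. I would suspect the later cohorts too, although that needs checking.

Measure proliferation, which can differ severalfold when GFP does not. Load CellTrace Violet just before each transfer and record the percentage of CD45.1 donors that lose it completely. Give every cohort time-matched parental-strain controls, as non-draining nodes can be fully positive even with little parasite DNA nearby. Plot dilution minus the parental mean against infection age, and count a reproducible excess as evidence that antigen remains.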